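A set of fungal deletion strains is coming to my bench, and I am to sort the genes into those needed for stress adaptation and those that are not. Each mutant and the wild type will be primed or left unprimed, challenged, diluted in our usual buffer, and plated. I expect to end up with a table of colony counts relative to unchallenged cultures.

My table will include any deaths in the buffer, and unchallenged controls cancel those only if challenged cells suffer equally. Such losses are known for lactate-grown *Candida albicans* tps1Δ in PBS, but my strains are untested. For every strain and treatment, I will compare counts after 20 minutes in buffer and in fresh medium, using the wild type's gap to allow for division. If counts stay close and no mutant does worse, the buffer stays. Otherwise I will test 1 M sorbitol next, and label genes unnecessary only from assays in a diluent that passes.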